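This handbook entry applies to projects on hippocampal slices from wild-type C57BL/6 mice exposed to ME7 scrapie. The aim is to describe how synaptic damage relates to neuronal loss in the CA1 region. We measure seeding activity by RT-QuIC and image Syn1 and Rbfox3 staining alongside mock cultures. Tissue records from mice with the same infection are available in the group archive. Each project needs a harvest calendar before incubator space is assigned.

1. Find when synapses and neurons disappear in the matching mice, and schedule monthly pilot harvests through and beyond that time. Wild-type slices can take as long as animals do, so a customary six- or twelve-week endpoint may miss all the damage.
2. Check that mocks survive that long, and keep a backup batch. Good cerebellar cultures last 24 weeks, but hippocampal survival needs its own test.
3. Fit log10 seeding activity to y = M/(1 + exp(−k(t − h))), with time t, maximum M, rate constant k and midpoint h. The curve reaches 95% of M at h + ln(19)/k. Cross-check protease-resistant prion protein, because the measures can diverge late.
4. Continue well past this plateau, because degeneration lags accumulation. For RML in CD1 cerebellum, limited evidence suggests a lag of about two months, putting comparisons at days 140–168. Those dates do not transfer to ME7 or hippocampus.
5. Concentrate the main experiment's replicates where pilot slices show loss against age-matched mocks. Animal timing is only a first estimate, since slices can be slower.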